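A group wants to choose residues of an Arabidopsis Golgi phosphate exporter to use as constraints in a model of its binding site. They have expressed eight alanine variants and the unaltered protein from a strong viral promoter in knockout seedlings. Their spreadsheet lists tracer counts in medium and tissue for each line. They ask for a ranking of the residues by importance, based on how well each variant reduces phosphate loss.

A ranking from these counts could label dispensable residues essential, because active variants may also give high loss. To see why, write fractional efflux schematically as

E = medium / (medium + tissue) ≈ B + S + P.

B is background release. S is secretion of phosphate left in the Golgi lumen, and it falls as exporter activity rises. P is release through exporter at the plasma membrane, the probable, though not directly proven, route under overexpression.

An inactive variant gives B + S. An abundant active one gives roughly B + P, which can be equally large even with rescued growth and mostly Golgi signal. One value of E cannot separate them.

At native expression, P should be negligible. Therefore, make at least two native-promoter lines per construct, verify near-normal transcript levels, and assay them with wild type and knockout. Calculate

rescue = (E of knockout − E of variant) / (E of knockout − E of wild type).

The unaltered protein should score near one. Shortlist variants near zero that still accumulate in the Golgi. Analyse the original lines separately for gain of function.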